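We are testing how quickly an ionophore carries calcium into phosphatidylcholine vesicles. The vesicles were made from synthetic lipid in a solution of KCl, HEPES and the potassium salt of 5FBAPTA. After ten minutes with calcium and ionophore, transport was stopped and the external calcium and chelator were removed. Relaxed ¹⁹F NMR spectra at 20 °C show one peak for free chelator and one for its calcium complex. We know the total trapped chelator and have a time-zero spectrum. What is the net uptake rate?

In a relaxed spectrum, each area is proportional to the amount of chelator producing it. Each complex holds one calcium ion, so the bound share of the total area gives calcium per chelator, provided that every form is visible.

That condition can fail in red cells. There, about a third of the chelated calcium appears to associate with protein, probably hemoglobin, and its signal near 7.3 ppm flattens out at 20 °C. Such samples need washing, lysis and recording at 37 °C so that this signal can be counted as bound.

These vesicles, however, were made from lipid, salts and buffer. With no protein to form that complex, the ordinary two-peak calculation applies.

Write the free area as F = k × n(free) and the bound area as B = k × n(bound). The instrument constant k cancels, leaving f = B/(F + B). For a trapped chelator amount N, chelated calcium is fN, and therefore:

Net uptake per minute = N × [f(10 min) − f(0)]/10.

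Use the existing spectra as they are, with no added correction.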